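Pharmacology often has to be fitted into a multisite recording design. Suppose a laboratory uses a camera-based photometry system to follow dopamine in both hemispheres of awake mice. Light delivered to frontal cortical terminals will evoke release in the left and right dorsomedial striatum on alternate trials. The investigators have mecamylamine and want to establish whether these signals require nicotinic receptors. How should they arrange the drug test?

Deliver the blocker at the site being recorded, through a cannula that combines a fiber with a drug channel, and give the same animals matching saline infusions. After a baseline, run mecamylamine (2 µg/µL) at 0.06 µL/min for about 10 minutes, then resume stimulation. Roughly 40% of the response should remain on the infused side.

One intraperitoneal injection looks convenient for covering both hemispheres, but 10 mg/kg barely changes this response, even while more than halving visually evoked dopamine. It probably misses a nicotinic component, so include the drug channel when choosing implants.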